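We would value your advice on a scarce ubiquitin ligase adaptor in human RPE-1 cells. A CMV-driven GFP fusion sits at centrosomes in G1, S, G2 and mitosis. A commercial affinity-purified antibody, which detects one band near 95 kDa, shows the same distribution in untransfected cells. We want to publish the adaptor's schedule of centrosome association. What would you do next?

I would film the adaptor at its natural abundance, because your two results could be wrong for separate reasons. CMV-driven excess can make temporary binding appear continuous. Meanwhile, a resident coiled-coil protein near 95 kDa could account for the staining without adding a band. That is conjecture until tested, but it means the agreement does not establish permanence.

1. Use CRISPR to insert mNeonGreen at the endogenous gene, retaining its promoter, and confirm by genomic PCR.
2. If centrosomes are barely visible, insert tandem copies with a flexible linker and different codons. Do not return to CMV.
3. Add a red tubulin marker and record complete cycles with minimal light, sampling more often around division. Time each appearance and disappearance against mitotic entry, anaphase and cytokinesis.
4. Compare proliferation and mitotic duration with unedited cells.
5. Stain knockout or depleted cells. A spot that persists despite loss of the adaptor points to cross-reaction.

Publish the schedule from a healthy edited line, using "not detectable" for gaps, since a small pool could escape you.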